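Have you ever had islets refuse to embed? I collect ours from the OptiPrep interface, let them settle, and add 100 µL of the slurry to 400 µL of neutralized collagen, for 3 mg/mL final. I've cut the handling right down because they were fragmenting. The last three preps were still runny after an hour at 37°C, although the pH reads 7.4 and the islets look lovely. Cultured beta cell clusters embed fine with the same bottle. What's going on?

The likeliest culprit is OptiPrep carried over with the islets. Settling leaves them sitting in gradient medium, so your gel could contain a few percent iodixanol, which can be enough to stop collagen forming fibrils even at pH 7.4 and 37°C. Your cultured clusters never see the gradient, which fits.

Wash it out gently before the islets meet the collagen. Dilute the collected fraction at least tenfold in medium, let the islets settle for about five minutes, remove the supernatant and repeat twice, using wide-bore, BSA-coated tips. If that is too rough, hand-pick them through two dishes of fresh medium. How much carryover collagen tolerates is uncertain, so check that a drop made with your last wash sets.

The other real candidate is residual collagenase, particularly as the islets were fragmenting. Washing helps with that too. To distinguish them without spending islets, mix 80 µL portions of collagen with 20 µL of plain medium, fresh gradient solution at the interface concentration, or slurry supernatant, and warm for an hour. If both the fresh gradient solution and supernatant prevent setting, blame the gradient. If only the supernatant does, suspect enzyme and add washes before the gradient. If all three set, enzyme may be travelling with the tissue itself, so pick away any exocrine fragments.

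If washed islets still won't embed, rest them overnight and transfer them to fresh medium first, which also makes them less fragile. Setting a thin collagen layer underneath will stop them sinking onto the plastic while the gel forms.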